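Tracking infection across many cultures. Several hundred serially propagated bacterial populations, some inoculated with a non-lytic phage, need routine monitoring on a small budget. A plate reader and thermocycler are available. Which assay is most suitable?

I would use endpoint PCR directly on diluted culture, with primers for a conserved, essential phage gene. It is cheap, needs no DNA extraction and works in 96-well format. Assuming a filamentous phage such as M13, I would run it this way:

1. Dilute each culture 1:100 in water and heat at 95 °C for 10 minutes.
2. Add 1 µl to a 10 µl reaction with 0.2 to 0.4 µM primers, targeting 200 to 400 bp. Include a host gene product of a different size to expose failed reactions.
3. Run 25 to 28 cycles, since more will pick up trace contamination. Put infected, uninfected and water controls on every plate.
4. Score on a 2% gel loaded with a multichannel pipette, well away from your cultures and PCR setup.
5. Test weekly, freeze a copy in 15% glycerol, and repeat any result that changes.

PCR detects DNA rather than infectious phage, and leftover inoculum can give positives for the first few transfers. Check surprises and a rotating tenth of the cultures by spotting 3 µl of supernatant on a susceptible lawn. If your phage plaques reliably and you mainly care about infectious particles, this spot test is an even cheaper primary screen.

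A positive population may also be only partly infected. When that fraction matters, streak it out and test about 20 colonies, restreaking first to remove free phage.

The plate reader becomes the best option if the phage carries a resistance or fluorescent marker, because you can simply read fluorescence or growth in a selective replica plate. Supernatant ELISA is useful for estimating particle output, though antibodies add cost. I would not score infection from growth curves, because infection can slow or speed growth, and evolving populations can lose the phage with no telltale change.

To save reagents, screen the uninoculated cultures in pools of eight, after confirming that you can detect one positive among seven negatives. Keep testing the inoculated ones individually, since an unselected phage like M13 can disappear from many lines during serial transfer.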